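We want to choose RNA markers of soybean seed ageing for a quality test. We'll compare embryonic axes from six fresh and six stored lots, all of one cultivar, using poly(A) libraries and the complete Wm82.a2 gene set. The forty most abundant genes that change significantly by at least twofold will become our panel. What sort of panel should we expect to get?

Most people would first ask about genetic background, but using one cultivar takes care of that.

I would look at the assumption that forty names provide forty pieces of information. Ranking by abundance favours plentiful material, and if that material is listed under many names, it can win many places. The resulting panel looks reassuringly consistent while measuring very little.

For you, the plentiful material is ribosomal RNA, some of which escapes poly(A) selection. If fresh and stored libraries differ enough in it, expect a cluster of markers all moving one way. They could displace useful candidates and might reflect extraction more than ageing.

The reason is that Wm82.a2 presents dozens of ribosomal DNA segments as ordinary genes, and none of your criteria rejects them. Before ranking, align the transcripts to nuclear and organellar rRNAs and flag matches of about 90% identity over 100 bases. Tally these separately, then normalize and test without them. Check that your remaining candidates don't follow the rRNA fraction within either group. Storage might really change rRNA, but to use that as a marker, first measure it independently in unselected RNA.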